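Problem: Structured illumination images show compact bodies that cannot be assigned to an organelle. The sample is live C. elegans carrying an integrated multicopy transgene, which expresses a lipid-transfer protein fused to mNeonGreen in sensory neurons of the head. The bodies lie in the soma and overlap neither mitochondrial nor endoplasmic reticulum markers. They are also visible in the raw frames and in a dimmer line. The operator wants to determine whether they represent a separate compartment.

Likely cause: The fluorophore may be aggregating. Although monomeric in vitro, unfused mNeonGreen forms largely immobile foci about 0.8 µm across in some neuronal cell bodies. They are prominent with multicopy expression and weaker at single copy. A dimmer line or a tag on the other terminus can therefore retain them, and better resolution cannot reveal their origin.

Remedy: The first two steps matter most.

1. Image mNeonGreen alone, matching the fusion's promoter, expression level, neurons and age. Compare the size and frequency of foci in unsaturated, identically processed images.
2. Rebuild the fusion with monomeric EYFP, which stays diffuse even when overexpressed. Verify A206K, because ordinary EYFP forms some foci, and avoid mCherry, which also aggregates. Compare the fusions at similar expression, ideally at single copy or the endogenous locus.
3. On a confocal, bleach foci and diffuse regions in about ten animals per condition. Start with 200 ms at full power and record for 45 seconds, adjusting until the diffuse control clearly bleaches and recovers. Correct for background and imaging losses, then calculate recovery as (final − postbleach)/(prebleach − postbleach). Expect overexpressed tag foci to regain only about a third. Poor recovery suggests solid aggregates, but genuine stable structures can behave similarly.
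4. Check for lysosomal accumulation with a lysosomal marker. Acid quenches EYFP, so bodies visible with it are unlikely to be lysosomes.
5. Confirm the location with antibody staining or a compartment marker.

Decision: Accept bodies that survive the swap at near-native expression, are absent from the matching tag-only control and pass step 5. Otherwise, describe them as possible tag aggregates. Diffuse fluorescence does not exclude nonfluorescent aggregates.

The evidence is thin and concerns unfused tags in young adult head neurons. It does not condemn every mNeonGreen punctum, so let your own controls decide.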